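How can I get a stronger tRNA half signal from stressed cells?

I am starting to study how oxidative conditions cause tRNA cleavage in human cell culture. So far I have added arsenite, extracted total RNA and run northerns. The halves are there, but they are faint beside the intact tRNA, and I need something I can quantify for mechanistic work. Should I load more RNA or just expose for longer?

Change the treatment first. For U2OS cells, use 100 µM menadione for 2 hours.

Faint bands are normal with arsenite, which cuts only a percent or two of tRNA. A longer exposure would darken them without connecting them to oxidation. The antioxidant N-acetylcysteine (NAC) fails to prevent arsenite's cleavage, whereas it eliminates menadione's.

Think of yield as a balance between cutting and repair. Cutting starts when RNases such as angiogenin come off their inhibitor, RNH1. Repair is probably the job of the RTCB ligase, which oxidation inhibits. Arsenite frees the RNases but leaves RTCB working. Hydrogen peroxide stops RTCB but leaves the RNases bound. Menadione acts on both sides, which explains its strong bands.

Here is how to run it.

1. Prepare four conditions: vehicle, menadione, 5 mM NAC, and menadione with NAC. Extract RNA at 2 hours.
2. Hybridize for 5′ halves of tRNA-Gly-GCC and initiator tRNA-Met. NAC should bring them back to baseline.
3. Verify that protection with a non-thiol antioxidant, as NAC can react with menadione directly.
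4. Assess RTCB by probing for unjoined fragments of precursor tRNA-Tyr. These can show up within 15 minutes.
5. Assess release in cells that have expressed C-terminally His-tagged angiogenin for 48 hours. Stress them, immunoprecipitate the tag from cytoplasmic lysate, and blot for both proteins. You are looking for a drop in the ratio of RNH1 to angiogenin.
6. To separate the two events, compare 500 µM arsenite, 1 mM peroxide and their combination for 2 hours. Together they should give more halves than either alone. There is nothing to gain from adding arsenite to menadione.

Not every lab gets the same pattern, and these conditions come from one cell line at single doses. Test them in yours, adjusting dose and time against the readouts above.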